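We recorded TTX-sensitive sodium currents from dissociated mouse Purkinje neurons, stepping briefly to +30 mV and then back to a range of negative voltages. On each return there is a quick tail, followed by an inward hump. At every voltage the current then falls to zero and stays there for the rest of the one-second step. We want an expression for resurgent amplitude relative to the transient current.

The usual measure, the largest inward current after the tail, misleads when a slow current builds during the step. In Nav1.9, such a current, probably window current, follows the fast resurgent peak and must be neither counted nor subtracted.

After the tail, I(t) = R(t) + W(t), where R is resurgent and W is slow. Because W grows and persists, it would show at the end of the step. Your traces end at zero, so W is negligible and I(t) = R(t). Go ahead with 100 × (post-tail peak)/(peak transient current).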